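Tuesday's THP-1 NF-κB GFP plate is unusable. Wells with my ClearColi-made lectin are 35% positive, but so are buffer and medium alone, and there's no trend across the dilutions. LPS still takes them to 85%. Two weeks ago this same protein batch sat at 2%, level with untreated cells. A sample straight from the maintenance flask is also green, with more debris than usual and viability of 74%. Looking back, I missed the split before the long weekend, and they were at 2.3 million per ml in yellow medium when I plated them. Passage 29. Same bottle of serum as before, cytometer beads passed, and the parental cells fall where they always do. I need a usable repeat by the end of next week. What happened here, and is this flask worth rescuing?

The cells almost certainly overgrew and switched on NF-κB before you plated them. At 2.3 million per ml, exhausted medium and material from dying cells can activate the reporter, which explains the green flask and the identical signal in medium alone. Nothing here implicates your lectin. I wouldn't rely on rescuing this flask at passage 29 and 74% viability, so thaw an early vial today.

Start it at about 400,000 to 500,000 per ml in an upright T25, with 20% serum for recovery and no selection antibiotic for the first passage or two. Return to your usual serum concentration before the assay, and keep the cells between 300,000 and 800,000 per ml. THP-1 can take a week or more to recover, so thaw two vials if you can spare them.

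Keep the old flask as a backup, handled separately. Spin at 150 g for five to eight minutes to leave some debris behind, reseed at 400,000 viable cells per ml in fresh medium, and check every two days. GFP lingers, so expect it to take several days to fade. Test the spent medium for mycoplasma now, since that is the main alternative and activates THP-1 through TLR2. Discard the culture if it is positive, if you see microbes, or if it is still green after a week.

Early next week, run both cultures with just medium and LPS. Use whichever has viability above 90%, background near your previous 2% and a strong LPS response, favouring the fresh thaw. Plate the full experiment by Wednesday for a Thursday read, leaving one day for another attempt. Include a viability dye and gate on live singlets, because dying cells autofluoresce in the GFP channel.

If neither culture passes, borrow a healthy one or let the date slip. Should the fresh thaw also turn green at low density, replace the medium and supplements. Before future long weekends, seed at 200,000 per ml.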